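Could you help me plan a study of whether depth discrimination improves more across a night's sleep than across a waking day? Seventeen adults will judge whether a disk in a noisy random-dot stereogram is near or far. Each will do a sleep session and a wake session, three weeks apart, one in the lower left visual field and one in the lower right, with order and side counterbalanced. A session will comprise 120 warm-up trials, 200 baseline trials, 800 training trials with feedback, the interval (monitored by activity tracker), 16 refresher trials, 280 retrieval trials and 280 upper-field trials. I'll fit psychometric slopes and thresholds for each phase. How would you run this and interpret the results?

Let's start with what we're borrowing. This design comes largely from texture discrimination, where learning is location-specific, prolonged practice degrades performance, and sleep restores and improves it. Extracting disparity from noise needn't share those properties, so we shouldn't assume an overnight gain.

Could the first session carry over? Some learning will probably survive three weeks, especially general task skill. But we change hemifield, measure a fresh baseline and counterbalance order. Carry-over should therefore mainly reduce second-session learning in both conditions. To manufacture a sleep advantage, it would have to depend substantially on which condition came first, which is less likely.

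We also test at different times of day. Evening fatigue could mimic an overnight benefit, so we compare morning and evening baselines and record sleepiness.

I'd keep the design, screening for stereovision, monitoring fixation, using 12-hour intervals and forbidding naps. Our main contrast is the change in log threshold from late training to retrieval, sleep minus wake, with session order in the model and slopes secondary. Baseline-to-retrieval change alone would mix in practice gains. Upper-field trials indicate location specificity, though they lack their own baseline. I'd expect improvement during training, retained across both intervals, with little extra from sleep. With seventeen people, a null would argue only against a large benefit.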